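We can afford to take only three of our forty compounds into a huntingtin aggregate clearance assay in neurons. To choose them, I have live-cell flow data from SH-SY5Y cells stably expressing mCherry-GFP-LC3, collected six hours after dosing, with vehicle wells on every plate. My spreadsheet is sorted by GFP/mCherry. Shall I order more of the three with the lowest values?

Rescore before ordering. Degradation can lower mCherry almost as much as acid lowers GFP, so your ranking may bury compounds that complete autophagy.

Rerun with identically dosed cells expressing mCherry-GFP without LC3. For each channel, calculate 1 − [(treated/vehicle in LC3 cells) / (treated/vehicle in control cells)]. GFP gives autolysosome formation, and mCherry gives degradation. Since you want clearance, advance compounds that beat vehicle noise on both.

This pattern does not appear in every lab, so check that starvation lowers both colours in your cells and that bafilomycin A1 largely prevents it.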